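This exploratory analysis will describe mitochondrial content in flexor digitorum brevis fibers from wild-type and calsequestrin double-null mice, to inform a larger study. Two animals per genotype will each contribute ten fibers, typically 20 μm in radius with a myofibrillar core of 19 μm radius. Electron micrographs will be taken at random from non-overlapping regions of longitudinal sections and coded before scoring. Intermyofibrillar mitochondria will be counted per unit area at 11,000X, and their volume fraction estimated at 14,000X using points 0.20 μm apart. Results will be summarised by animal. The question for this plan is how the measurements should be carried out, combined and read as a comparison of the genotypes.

I picture a fiber between the animal's death and fixation. Its oxygen supply stops, it is tugged during dissection, and fixative arrives from outside. Without calsequestrin it buffers stored calcium poorly, so it might contract or load its mitochondria with calcium more readily than a wild-type fiber. Would they still be their living size? A 10% increase in every dimension adds about a third to volume, so swelling could matter. However, this muscle is tiny and fixes quickly, and a few minutes cannot build new mitochondria. With prompt fixation at resting length, I expect little distortion, and pale matrices, disrupted cristae or shortened sarcomeres would reveal serious trouble.

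I next consider a mitochondrion just under the sarcolemma, which goes uncounted. The core occupies 19²/20², or about 90%, of the fiber. Converting core density to a contribution per whole fiber therefore changes it by only 10%, and that cancels between genotypes of similar geometry. The rim can be rich in mitochondria, but omitting it matters only if I claim total content.

A mitochondrion inside the core may cross the section more than once, and larger ones are cut more often. My counts therefore describe profiles, while point counting estimates volume fraction regardless of shape or orientation.

I would go ahead, fixing both genotypes identically and sampling across the core. For each fiber, I would divide total profiles by core area examined at 11,000X, using an unbiased counting frame. At 14,000X, I would divide mitochondrial hits by all points on the core, with each point representing 0.04 μm². I would average the ten fibers per mouse, show all four animal values, and give the difference and ratio of genotype means. With two mice per genotype, this is a descriptive comparison of intermyofibrillar content, suitable for guiding the larger study but giving only a crude idea of variation between animals.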